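Is the simplest test always the most revealing? Cryptococcus grown in ordinary air can shrug off an inhibitor of fatty acid synthesis that stops it in 5% carbon dioxide, roughly what it meets in the body. Membrane changes may be responsible, but whatever the reason, the simpler incubation misses a promising drug.

Plant geneticists face a similar problem with weak auxin mutants, which make too little of a growth hormone. Their Arabidopsis roots can pass for normal on level plates in unchanging light, but go astray on vertical plates after a dark-to-light shift. The explanation is unknown. What the cases share is a vulnerability that appears only under additional conditions.

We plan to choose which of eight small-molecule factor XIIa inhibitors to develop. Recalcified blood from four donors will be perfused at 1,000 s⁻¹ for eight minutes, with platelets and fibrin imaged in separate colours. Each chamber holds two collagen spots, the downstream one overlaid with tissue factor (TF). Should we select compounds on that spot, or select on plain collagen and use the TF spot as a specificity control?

The second option assumes that a target matters most when other inputs are removed. Removing them can instead leave it with almost nothing to do. Plain collagen, like air or the level plate, may conceal good candidates, since it produces little fibrin. Worse, compounds that work on the TF spot could be rejected as off-target.

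Take the first option. Fibrin on immobilised TF can remain partly dependent on factor XIIa, and inhibition can remove more there than on collagen alone. Since results elsewhere are mixed, establish this locally. Begin with 500 pM TF, adjusting it so that vehicle fibrin accumulates at four to eight minutes. Test corn trypsin inhibitor (40 µg/mL) and inactivated factor VIIa (1 µM). Each should reduce fibrin, and together they should outperform either. Then select by each donor's absolute fall in coverage on collagen/TF.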